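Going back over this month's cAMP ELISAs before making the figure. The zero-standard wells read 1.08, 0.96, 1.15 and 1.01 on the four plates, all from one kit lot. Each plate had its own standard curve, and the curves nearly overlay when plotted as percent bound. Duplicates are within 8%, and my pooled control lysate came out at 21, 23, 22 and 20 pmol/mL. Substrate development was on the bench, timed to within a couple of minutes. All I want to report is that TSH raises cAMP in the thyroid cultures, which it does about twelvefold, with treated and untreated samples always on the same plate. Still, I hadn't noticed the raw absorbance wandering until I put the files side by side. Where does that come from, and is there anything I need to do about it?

That is normal variation between plates, and you don't need to do anything about it. Your zero standards average 1.05 with a CV of about 8%. Color development is enzymatic, so a couple of minutes or a few degrees on the bench can easily produce that spread, with smaller contributions from washing and conjugate pipetting.

These effects scale the standards and samples on a plate together, so reading each plate against its own curve removes them. Your data show that this worked: the percent bound curves overlay, and the pooled control has a CV of about 6%, which is very good for a competitive ELISA. With treated and untreated samples on the same plate, the drift cannot account for a twelvefold rise.

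Go ahead and make the figure from the interpolated concentrations, averaging duplicate wells and showing each independent culture as a point. In the methods, you can say that each plate had its own standard curve and that the interassay CV of a pooled control was 6% across four plates.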